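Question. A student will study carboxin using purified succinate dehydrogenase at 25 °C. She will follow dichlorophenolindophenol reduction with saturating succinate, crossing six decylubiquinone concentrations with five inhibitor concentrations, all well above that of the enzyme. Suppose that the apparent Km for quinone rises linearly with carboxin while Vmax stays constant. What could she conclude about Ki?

Model answer. A reagent and the test compound appear to want the same partner, so each reduces the other's share. A base does this in guanidine synthesis when it consumes the intermediate intended for an amine. In mitochondria, a single fixed addition of quinone misleads by making an inhibitor seem weaker than it is against the native pool.

This enzyme, however, is purified, and the quantity sought is Ki. Quinone must be supplied, and varying it measures the competition explicitly. She can conclude that inhibition is competitive under these conditions, and obtain Ki in the normal way by fitting apparent Km = Km × (1 + [I]/Ki).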